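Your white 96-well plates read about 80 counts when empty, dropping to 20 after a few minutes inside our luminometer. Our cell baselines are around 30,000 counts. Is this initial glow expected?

Yes, that's normal. White plates phosphoresce after exposure to room light, and the glow fades over a few minutes in the dark. Even 80 counts is under 0.3% of your 30,000 count baseline, so you can carry on as you are.

If you ever work with signals of only a few hundred counts, keep the plates out of bright light and give them about ten minutes in the reader before starting.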